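A warming chamber is meant to hold a mouse at fever temperature. The setting that achieves this in the common C57BL/6J strain overheats C58/J mice, possibly because their hyperactivity adds heat. Each new strain therefore needs its own calibration, guided by the temperature of the animals themselves.

More generally, a setting produces a known state only in the kind of subject used to calibrate it. Reusing it assumes that the newcomer responds identically.

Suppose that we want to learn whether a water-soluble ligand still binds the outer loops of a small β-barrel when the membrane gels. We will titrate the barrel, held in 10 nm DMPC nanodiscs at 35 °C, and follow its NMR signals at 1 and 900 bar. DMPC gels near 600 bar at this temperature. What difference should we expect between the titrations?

The pressure, like the chamber setting, is being trusted to produce a state that it produces in something else. Protein-free lipid is the familiar strain, and the loaded disc is the newcomer. In this system the error is known to favour gel: the true midpoint is near 1250 bar. Both titrations will take place in mostly fluid lipid, and agreement could be misread as indifference to gelation.

One small barrel delays the transition by about 600–650 bar, equivalent to lowering the melting temperature by 10 °C. Simulations suggest that its two nearest lipid shells remain disordered even afterwards. Work at 25 °C, where the loaded midpoint is near 600 bar. Track acyl-chain intensity in the loaded sample every 100 bar, and place the second titration beyond the sigmoidal drop.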